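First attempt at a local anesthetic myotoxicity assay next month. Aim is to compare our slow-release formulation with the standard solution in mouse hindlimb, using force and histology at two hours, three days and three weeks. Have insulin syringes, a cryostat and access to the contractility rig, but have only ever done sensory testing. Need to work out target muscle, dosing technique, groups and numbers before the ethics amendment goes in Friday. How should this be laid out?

Use tibialis anterior, which is easy to inject, test in situ and section. Under isoflurane, give a fixed 20 to 30 µL slowly in one lengthwise pass, using a depth stop. Practice with dye in cadavers. If the product is intended for nerve blocks, consider perisciatic injection with adjacent muscle histology instead.

Compare saline, blank carrier, standard solution (0.5% if bupivacaine) and slow-release formulation, matching volume and, where feasible, dose. Injection alone can reduce force, especially at two hours, so saline is essential. Inject one leg and keep the other as an untouched reference.

Four groups at three terminal times with eight mice each makes 96, plus about six for a pilot. That detects differences of roughly 1.5 standard deviations with 80% power. Specify randomization, blinding, analgesia, maximum mg/kg dose and humane endpoints in the amendment.

Residual anesthetic can block both nerve and muscle excitability, so compare nerve with direct stimulation and interpret early weakness alongside histology. Freeze muscles in isopentane cooled with liquid nitrogen, and cut 10 µm sections at several levels for H&E. Score early fiber damage, necrosis and inflammation at three days, and central nuclei at three weeks. Get rig training now, aiming for repeatable forces in untreated legs.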